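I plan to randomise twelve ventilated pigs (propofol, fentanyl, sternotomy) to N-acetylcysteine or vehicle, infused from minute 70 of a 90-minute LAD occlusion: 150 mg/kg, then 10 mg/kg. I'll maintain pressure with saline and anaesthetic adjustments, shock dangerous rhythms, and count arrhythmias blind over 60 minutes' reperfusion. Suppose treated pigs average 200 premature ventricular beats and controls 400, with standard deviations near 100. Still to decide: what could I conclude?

Let's put the signal beside the noise. With six pigs per group, the standard error of the difference is about 58 beats. A 200-beat reduction gives t near 3.5, p around 0.006 and a 95% interval of roughly 70 to 330 fewer beats.

Could drifting potassium, pH, lactate or kidney function explain that? We have only 150 minutes from occlusion to the end, with ventilation controlled and both groups on the same schedule. Shared drift adds scatter already included in our standard deviations. To halve ectopy, we would need a substantial systematic difference between groups, which randomisation makes unlikely before treatment.

What about the infusion itself? We are giving about 0.9 mmol/kg, or roughly 4 to 5 mM if spread through extracellular fluid. As the usual neutralised preparation, that adds little sodium beside the existing 140 mM. Twenty minutes allows distribution before reperfusion, and elimination takes hours, so exposure should last through counting.

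Our rescue measures could matter if one group needed much more saline, anaesthetic adjustment or defibrillation, or lost much recording time. A few brief shocks would hardly account for half the beats in an hour. We can report these alongside routine blood gases and any deaths.

We could therefore conclude that N-acetylcysteine, started late in ischaemia, reduced premature ventricular beats during the first hour of reperfusion in this model, by about half, with considerable uncertainty in the size. That would not establish an antioxidant mechanism, smaller infarcts or protection from lethal arrhythmias.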